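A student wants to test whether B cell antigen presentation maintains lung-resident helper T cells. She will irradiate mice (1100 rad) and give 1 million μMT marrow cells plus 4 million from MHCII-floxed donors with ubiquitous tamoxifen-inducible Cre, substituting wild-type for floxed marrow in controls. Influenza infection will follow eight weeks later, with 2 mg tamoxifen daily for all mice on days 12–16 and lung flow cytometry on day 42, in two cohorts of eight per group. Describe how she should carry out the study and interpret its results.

She should reverse the ratio to 4 million μMT plus 1 million floxed cells, matching this in controls. As planned, roughly 80% of dendritic cells and other marrow-derived presenters would also be subject to MHCII deletion, so losing helper cells would not implicate B cells specifically. After reversal, essentially all B cells remain floxed, because μMT marrow cannot make them, while about 80% of dendritic cells retain MHCII.

She can keep the schedule, confirm deletion in both populations, and count influenza-specific lung helper cells on day 42, excluding circulating cells by intravenous labelling. Fewer cells than in controls would then support maintenance by B cell presentation, whereas similar counts despite efficient deletion would suggest it is dispensable during that period.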